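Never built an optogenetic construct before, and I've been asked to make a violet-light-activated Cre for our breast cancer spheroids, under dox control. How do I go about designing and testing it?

I'd use PhoCl-Cre, in which a photocleavable protein tethers Cre to ERT2 oestrogen receptor domains that hold it in the cytoplasm until violet light frees it. Build Cre-PhoCl-ERT2-ERT2, with full-length Cre and about seven glycine-serine residues between the ERT2s, so one cleavage removes both anchors. Check Addgene for parts, but beware the layout with PhoCl and ERT2 on both sides. In stable lines it can photoconvert without recombining, possibly because it needs two cleavages.

1. Clone the fusion into a Tet-On 3G vector and sequence it. PiggyBac suits the large, repetitive insert better than lentivirus.
2. Test transiently in 2D, then integrate, sort low and high inducible green cells, and freeze early.
3. Add a lox-stop-lox reporter afterwards, so induction for sorting can't switch it. Choose red or far-red, since PhoCl is green, and confirm that ordinary Cre switches it.
4. Leak rises with expression, so titrate a 24-hour dox pulse from 2 to 10 nM (about 1 to 5 ng/ml). Wash out and illuminate promptly. Try 405 nm at 50 mW/cm² in three 30-second pulses four hours apart, adjusting by loss of green and viability.
5. Compare all four combinations of dox and light by flow at five to six days. Dox without light reveals your leak, and expect some.
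6. Retitrate in spheroids of about 200 µm, starting near 50 nM dox and checking depth in sections, because violet light penetrates poorly.

Use tetracycline-free serum, and avoid tamoxifen and fulvestrant, as they may activate the fusion in the dark. If you need those drugs and can accept blue light, use Magnet-based PA-Cre. For uniform switching, illuminate the cells before forming spheroids.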